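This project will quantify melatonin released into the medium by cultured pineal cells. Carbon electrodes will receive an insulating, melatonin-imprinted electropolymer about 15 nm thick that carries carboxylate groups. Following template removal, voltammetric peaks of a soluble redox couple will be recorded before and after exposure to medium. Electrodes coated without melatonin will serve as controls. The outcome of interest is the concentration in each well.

The primary response will be ferricyanide's fractional peak decrease, (before − after)/before. We accept its suppressed baseline because binding is detectable only while the extracted polymer impedes the couple. Ferrocenedimethanol and hexaammineruthenium promise larger currents, but may become nearly unimpeded once extraction thins the film. Blocking before extraction will therefore not count as validation. We will require an extracted peak that is measurable yet distinctly below bare, and decreases with standards that exceed those on controls. Because this preference derives from one polymer–template pair, failing either check will prompt comparison of all three couples.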